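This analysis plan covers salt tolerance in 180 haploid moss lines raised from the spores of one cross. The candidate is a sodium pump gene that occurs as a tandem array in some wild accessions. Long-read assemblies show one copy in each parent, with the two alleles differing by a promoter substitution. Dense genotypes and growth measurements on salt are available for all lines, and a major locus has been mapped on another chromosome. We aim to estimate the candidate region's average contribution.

We will use a standard linkage scan, with the major locus as a covariate and a significance threshold set by permutation. Counting copies in each line would be necessary if a parent contributed a tandem array, since arrays can change size without any change in nearby markers. Both parents here carry a single copy, so no array is segregating and flanking markers will track the alleles of interest. We will report the region's haplotype effect and confidence interval, calling it small only if the interval excludes a meaningful growth difference.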